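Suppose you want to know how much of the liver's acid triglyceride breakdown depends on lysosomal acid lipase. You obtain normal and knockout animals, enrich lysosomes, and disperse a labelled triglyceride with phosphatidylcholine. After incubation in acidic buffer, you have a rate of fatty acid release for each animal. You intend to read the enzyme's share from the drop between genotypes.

You may see no drop at all. A lipase works at the droplet surface, and this one needs negative charge there. Phosphatidylcholine has no net charge, so it favours the liver's other acid lipases. Choose it when those are your subject.

To expose the deficiency, build phosphatidylinositol into the droplets. Use 45 µM phospholipid, three parts phosphatidylcholine to one part phosphatidylinositol by moles, for 300 µM triolein. Sonicate in 100 mM sodium acetate at pH 4.5, and add 5% fatty-acid-free albumin. Mix with an equal volume of sample containing 50 µg protein and incubate for an hour at 37 °C.

Run parallel tubes with vehicle and 20 µM Lalistat 2, which blocks lysosomal acid lipase. Their difference estimates the enzyme's activity and should be almost zero in whole-body knockouts. Report the resistant rate separately, because equal totals can come from different enzymes.

The charge requirement is well supported, but evidence for fully normal knockout totals is thin. Try both surfaces on your own preparations before deciding on animal numbers.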